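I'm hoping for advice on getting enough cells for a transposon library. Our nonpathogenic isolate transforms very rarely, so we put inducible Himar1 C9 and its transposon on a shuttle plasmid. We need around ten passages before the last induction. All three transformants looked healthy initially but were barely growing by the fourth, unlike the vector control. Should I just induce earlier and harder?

Most people would try that, but it leaves you mutagenising a small, failing population that may already contain insertion clones. Background C9 activity is probably costing you plasmids and cells every generation, and stronger induction cannot recover them.

Change to the intermediate E137K enzyme, with glutamine at 131, and regulate it with both an inducible promoter and a riboswitch. Once the strain is stable, extra cells can compensate for lower activity.

Tolerance differs between hosts for unknown reasons, so rehearse all ten passages under selection beside your vector control. Include strains carrying the enzyme alone and the transposon alone. If only the full construct fades, reduce translation or move to Q131R-only or wild-type Himar1.

Then test the two inducers individually and together, scale up and induce. Sequence untreated cells as well, and count distinct chromosomal junctions so that plasmid reads do not inflate the result. Check repeated sites against independent transformants, and pool separate inductions until adequately deep sequencing finds few new sites.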